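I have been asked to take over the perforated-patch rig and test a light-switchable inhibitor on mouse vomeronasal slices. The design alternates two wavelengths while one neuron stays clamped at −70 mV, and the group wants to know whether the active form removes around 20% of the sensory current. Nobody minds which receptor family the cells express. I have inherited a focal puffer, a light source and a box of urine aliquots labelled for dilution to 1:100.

My first question is how many picoamperes that 20% represents. Urine activates plenty of neurons, but gives only about 3 pA each, so I would be chasing 0.6 pA in the noise. Perforating the patch gives me no reason to expect much more, and even −100 mV would leave the response small. With 17β-estradiol 3,17-disulfate (E1050), I can plan around 500 pA and a change of 100 pA. That is worth a longer hunt for cells.

I will dilute a DMSO stock to 10 nM in extracellular solution each day and match the vehicle everywhere. I will search the apical layer, home of the steroid-sensitive V1R neurons. Responders may be one in ten or fewer than one in a hundred, and perforation is slow, so calcium imaging could help me find them first.

At −70 mV, I will start with focal 5 s pulses, expecting a peak near the end of the pulse and a decay time constant of a couple of seconds. The large amplitude rests on limited evidence from mice lacking one or both copies of the type 3 InsP3 receptor gene, so I must confirm it with our animals and pipette solution.

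Next I will repeat pulses in vehicle, under both wavelengths, to establish the recovery interval, rundown and coefficient of variation (CV). With n pulses per condition, the standard error of a small block is roughly CV × √(2/n), and I need that below about 0.07. If the CV were 0.08, four pulses would give about 0.06.

Cells differ by hundreds of picoamperes, so each gets its own value of 1 − I(active form)/I(control). I will check recovery after switching back and after washout. Any IC50 I report will be an apparent one, because the compound could act at the receptor, at TRPC2 or further downstream.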